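Map a library knockout before using it to test regulation of a neighboring gene

In a bacterial knockout library, the deletion of a regulator can also remove the promoter and roughly the first ten codons of a divergently transcribed target gene. Losing its promoter and start codon very likely inactivates the target, so treat such a strain as a double mutant. Comparing it with its parent cannot show that the target depends on the regulator, because the damage alone could produce the expected phenotype. Replication will not expose the problem. Map the deletion first, and rebuild it if it reaches the target or its control region.

Anyone testing a regulator against a nearby gene needs this check. Align the construction primers' homology arms to the parent genome, or sequence both cassette junctions, and inspect the replaced interval on both strands for neighboring coding sequences, promoters, ribosome binding sites and regulator binding sites.

This overlap occurs in the *E. coli* K-12 Keio strain JW5849, where the *yqhC* deletion removes the start of *yqhD* and, judging by its construction primers, the whole intergenic region. The regulation there is real, and narrower deletions also give the expected sensitivity to glutaraldehyde, so a confounded strain can point to the right answer without being evidence for it. One locus does not tell you how common overlaps are, so check before relying on other knockouts or libraries. When a deletion spares neighboring genes and their control regions, the usual comparison with the parent is still right, provided you control for the cassette.

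If the deletion overlaps the target, proceed as follows.

1. Report its phenotype as that of a combined disruption. Excising the cassette will not restore the missing DNA.

2. Build a narrower deletion inside the regulator's coding sequence, sparing the intergenic region, and sequence its junctions. If the boundaries of control elements are uncertain, a workable option is to make two versions, one beginning just after the start codon and one farther inside.

3. Assay the new deletion alongside the library strain, the parent and a target knockout. Include an unrelated knockout with the same cassette to control for the marker, and knockouts of any co-regulated genes to assess their contributions.

4. To confirm that the phenotype comes from losing the regulator, supply the regulator alone on a plasmid. This should rescue a clean deletion, but it cannot restore a broken target.

By default, map the deleted DNA before running the assay, and draw conclusions about regulation only from strains whose target gene and control region are intact.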